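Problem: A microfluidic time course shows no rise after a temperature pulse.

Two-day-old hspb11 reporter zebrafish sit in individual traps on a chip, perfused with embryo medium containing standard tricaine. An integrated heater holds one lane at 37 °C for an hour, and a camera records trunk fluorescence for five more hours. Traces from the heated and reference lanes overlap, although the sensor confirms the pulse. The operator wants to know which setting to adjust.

Adjust the perfusion schedule first. A mild pulse appears to induce this reporter indirectly, by making muscle overactive. Continuous tricaine gives sharp images but silences that activity, so a working heater can still produce a level trace. Raising camera gain will not help.

1. Load fresh embryos into chambers wide enough for tail movement, and feed them anesthetic-free medium through flushed tubing.
2. Apply the pulse, using brightfield video to verify that twitching increases.
3. Switch to tricaine only for the measurement 4–5 hours later. For a time course, immobilize a separate batch at each point.
4. Run an unheated lane alongside, plus heated and unheated lanes receiving tricaine during the pulse. Collect 20–30 embryos per condition.
5. Normalize each heated lane's mean trunk signal to the unheated lane with the same perfusate. Expect a value above one only where embryos could move.

Support for this explanation is narrow, coming from a single line, anesthetic and heat protocol. Repeat the four conditions before assuming that it covers hotter pulses, later readings or hsp70 reporters.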